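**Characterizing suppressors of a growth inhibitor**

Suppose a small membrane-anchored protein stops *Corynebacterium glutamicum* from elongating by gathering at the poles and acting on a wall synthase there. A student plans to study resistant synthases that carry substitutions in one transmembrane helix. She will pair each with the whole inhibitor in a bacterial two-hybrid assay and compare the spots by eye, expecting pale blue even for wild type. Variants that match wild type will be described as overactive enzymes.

That description could credit extra activity to a synthase that no longer recruits its inhibitor. In *Bacillus subtilis*, two FtsW helix substitutions weaken association with YneA's transmembrane segment and remove visible septal recruitment of overexpressed YneA, yet the faint full-length colour somehow stays the same.

The synthase might behave similarly, so first image tagged inhibitor in wild-type and resistant cells. Then, if a stable fragment reaches the poles alone, repeat the two-hybrid with it. Lost recruitment with weaker fragment binding means a recruitment defect. The student should pursue overactivity or tolerance only where polar recruitment persists.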